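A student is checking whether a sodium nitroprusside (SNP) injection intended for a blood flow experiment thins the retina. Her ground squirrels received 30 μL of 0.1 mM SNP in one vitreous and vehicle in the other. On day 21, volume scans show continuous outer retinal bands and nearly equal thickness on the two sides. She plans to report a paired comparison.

1. When could matching eyes conceal injury?

Damaging SNP doses, around 1.2–1.5 mM, can harm both retinas, so their losses cancel in a comparison.

2. Does that apply here?

It does not. Her 0.1 mM dose lies within the range, up to 0.25 mM, that appears to spare both eyes. Support for that range is limited, but her intact bands agree with it.

3. How should she proceed?

She should subtract treated from vehicle thickness within each squirrel, then report the mean and confidence interval as planned.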